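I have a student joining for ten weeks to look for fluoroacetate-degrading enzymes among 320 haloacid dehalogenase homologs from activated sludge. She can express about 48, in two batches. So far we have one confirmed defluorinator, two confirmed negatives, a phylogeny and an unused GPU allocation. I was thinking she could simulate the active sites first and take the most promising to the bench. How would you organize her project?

Start her at the bench, because what you lack most is measured activity. A compact simulated halide pocket is no dependable sign of defluorination, nor is sharing a clade with your positive. Distant residues, particularly in the C-terminal tail, contribute to specificity, and three labels are too few to learn that pattern.

For the first batch, cluster the sequences and assay about 32 representatives on fluoroacetate. Run chloroacetate too, so that dead protein is not mistaken for a dechlorination-only enzyme. Add any published homologs with measured outcomes.

Next, she should align everything end to end with a structure-aware tool, one-hot encode the positions that vary, and train a 1,000-tree random forest. Have her withhold one cluster at a time and compare its predictions with the label of the closest assayed homolog. That check matters because the approach has had little testing on new enzymes.

If it holds up, give most of the remaining sixteen slots to diverse high scorers and a few to lower scorers. If neither predictor works, keep sampling broadly.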